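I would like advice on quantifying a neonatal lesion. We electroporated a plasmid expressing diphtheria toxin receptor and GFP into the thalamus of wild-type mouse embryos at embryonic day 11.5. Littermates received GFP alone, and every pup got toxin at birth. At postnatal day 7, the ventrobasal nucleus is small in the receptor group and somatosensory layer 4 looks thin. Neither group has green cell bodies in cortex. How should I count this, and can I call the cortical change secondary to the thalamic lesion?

Yes, provided the counts bear out your impression. A blank cortex at the endpoint can mislead when a Cre driver activates an inherited receptor allele. Every cell then carries the allele, and a population that was faintly labeled at dosing can be killed even though it looks negative in older reporter animals. Your mice are wild type, however, and their only source of receptor is the plasmid you directed into the thalamus. Cortical neurons have no receptor allele to activate, so the ordinary comparison is appropriate.

1. Confirm electroporation placement in your existing sections, applying the same inclusion rules to both groups.
2. Code the slides so that the person counting does not know the treatment.
3. Outline the ventrobasal nucleus in evenly spaced sections. Estimate its volume as the summed area multiplied by the distance between sampled sections.
4. Stain matched levels of somatosensory cortex with a nuclear dye and layer markers, such as RORβ for layer 4 and Tbr1 for layer 6.
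5. Count each layer in strips of constant width running from pia to white matter. Use cells per strip, because density can stay level while a layer thins.
6. Average the strips within each mouse, then calculate 100 × receptor-group count / mean GFP-only count. Your controls already account for surgery and toxin exposure.
7. Report the difference with a confidence interval, treating the mouse as the unit and accounting for litter.

A layer 4 deficit can then be described as a consequence of the thalamic ablation. The counts alone will not say whether cells died or changed their marker expression, so word that part accordingly. You do not need an extra newborn reporter cohort or daily tissue collections to go ahead.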